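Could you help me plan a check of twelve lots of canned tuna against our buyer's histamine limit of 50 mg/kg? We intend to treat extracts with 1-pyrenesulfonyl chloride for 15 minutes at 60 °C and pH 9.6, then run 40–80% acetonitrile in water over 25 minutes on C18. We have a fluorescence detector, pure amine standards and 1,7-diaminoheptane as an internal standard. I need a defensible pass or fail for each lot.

Two things need settling before you pass a lot: which peaks belong to histamine, and how much of it you recover from tuna.

First, locate histamine using its own standard. The usual assignment of one peak per amine fails here, because complete labelling produces three histamine peaks spread across roughly eight minutes. Putrescine, cadaverine, spermidine and spermine each produce just one. Run every amine separately, with two levels of histamine and a reagent blank, at 350 nm excitation and 486 nm emission. Look across the entire run for peaks that track the level and are absent from the blank. Have their masses checked. All three should show doubly labelled histamine, with [M+H]+ at m/z 640–641.

Second, inject histamine and cadaverine together. The final histamine peak follows cadaverine by only about 30 seconds. Adjust the gradient until resolution reaches 1.5, calculated as twice the retention difference divided by the sum of the baseline widths.

Third, use the total of the three areas for calibrants and tuna alike. The total calibrates linearly, but whether it outperforms a single peak remains open. Verify linearity and look for injection repeatability near 4% RSD. Confirm that spiked tuna and standards have similar peak proportions, since shifting proportions could bias the total if the forms respond unequally.

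Fourth, use standard addition. Fish matrix alters the slope, and your internal standard won't cancel that. Spike equal portions with, for example, 0, 25, 50 and 100 mg/kg, process them identically, and regress total area on the addition. The intercept divided by the slope estimates the original concentration.

Finally, test recovery with separately fortified tuna. In sea bass, expect only about 40% against pure standards and about two-thirds against that fish's own spiked curve. Tuna may behave differently, so don't borrow those figures as corrections.

Pass a lot only when its summed result stays below 50 mg/kg after allowing for your own recovery and uncertainty.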